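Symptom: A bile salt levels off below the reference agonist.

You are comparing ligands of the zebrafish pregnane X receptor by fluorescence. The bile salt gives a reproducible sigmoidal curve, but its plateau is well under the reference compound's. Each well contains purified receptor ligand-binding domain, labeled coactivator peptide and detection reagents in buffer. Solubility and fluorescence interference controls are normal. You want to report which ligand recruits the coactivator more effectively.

A hurried diagnosis of metabolic loss would throw out a valid curve. That suspicion belongs to a different circumstance, in which a steroid or bile salt performs well in a receptor reporter but induces little enzyme activity in primary zebrafish hepatocytes. Liver cells may clear such compounds during the exposure. The explanation is unproven, but in that setting it is worth measuring the parent compound or replenishing it.

Your wells contain purified components, with no cells or metabolic enzymes to consume the ligand. You are also asking about the very event the assay measures, so the usual interpretation stands.

Action: Subtract the vehicle signal and fit both data sets with a four-parameter logistic curve. Divide the bile salt's fitted span by that of the reference to obtain relative efficacy, and give its confidence interval. List the half-maximal concentrations separately as measures of potency. Report the bile salt as a partial agonist for recruitment of this peptide and the reference as the more effective ligand. No redosing or change of protocol is needed.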